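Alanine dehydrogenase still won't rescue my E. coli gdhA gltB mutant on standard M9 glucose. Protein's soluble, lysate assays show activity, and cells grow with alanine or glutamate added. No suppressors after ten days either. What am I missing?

You're probably short of ammonium, both for rescue and for selecting suppressors. Standard M9 contains about 19 mM, while alanine dehydrogenases commonly have a Km for it in the tens of millimolar. An enzyme can therefore look healthy in a saturated assay yet assimilate too little in cells. Rescue by alanine suggests that transfer of its nitrogen to glutamate works.

Try washed cells at 20, 50, 100, 200 and 300 mM NH4Cl, keeping the pH near 7.2. Include empty vector, plus alanine-supplemented cultures to reveal salt inhibition, and allow several days.

If that isn't enough, I'd check these in order:

- NADH or pyruvate may be too low, as aerobic cells keep their NAD pool largely oxidised. At high ammonium, try reduced aeration and 10 to 20 mM pyruvate, separately and together.
- Expression may fall on glucose, especially from an ara or lac promoter. Assay cells grown in supplemented M9 glucose, in the aminating direction, and switch to a constitutive promoter if activity is low.
- Transamination may be too slow at the alanine levels the enzyme provides. Overexpressing alaA or alaC would test that.

Blank plates needn't mean that suppressors are rare, since even an improved route may be too slow to form colonies on standard M9. Before plating more cells or starting evolution, repeat the selection across the ammonium levels your cells tolerate, again for ten days. Once you get any growth, passage in liquid while stepping the ammonium down. About 0.2 mM alanine can help the first culture get started.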